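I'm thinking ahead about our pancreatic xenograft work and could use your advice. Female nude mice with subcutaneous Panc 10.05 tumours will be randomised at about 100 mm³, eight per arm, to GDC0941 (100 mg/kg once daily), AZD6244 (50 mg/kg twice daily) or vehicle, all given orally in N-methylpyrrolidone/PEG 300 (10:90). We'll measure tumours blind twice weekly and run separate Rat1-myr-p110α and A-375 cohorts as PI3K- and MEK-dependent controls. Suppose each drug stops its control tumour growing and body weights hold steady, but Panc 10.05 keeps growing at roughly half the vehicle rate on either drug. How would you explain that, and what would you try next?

Let's follow a dose from the gavage needle to the tumour. Could it be absorbed less well in the Panc 10.05 mice? These tumours sit under the skin, so the pancreas, bile flow and gut are intact, and steady weights argue against serious illness. The same formulation and doses stop the control tumours. We would need a substantial exposure deficit confined to one cohort, and we have no good reason to expect one.

Now we sit inside a Panc 10.05 cell. Drug arrives, its target is inhibited, and over the following hours the concentration falls. Mutant KRAS keeps signalling throughout. With MEK blocked, we still have PI3K signalling, and losing ERK's negative feedback increases the drive through RAF and receptors. With PI3K blocked, we still have ERK. We may also recover signalling before the next dose, particularly with once-daily GDC0941. Control cells experience similar troughs, but they depend heavily on one pathway, so their arrest shows that dosing is active without proving equally durable inhibition in our tumour. Rebound or poorer penetration could contribute, although halved growth suggests that both drugs are getting in.

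Our best reading is that Panc 10.05 is partly dependent on each pathway, with the other sustaining growth at doses that stop a singly dependent tumour. We should next compare vehicle, each drug alone and the combination, after a short tolerability pilot, since the pair may require lower doses. In satellite mice, we would rapidly freeze tumours about two hours after dosing and at trough, then measure phospho-ERK, phospho-AKT, phospho-S6 and drug levels to separate bypass from incomplete inhibition. We should expect the combination to beat either drug and possibly approach stasis. Two independent halvings would already leave roughly a quarter of the vehicle growth rate, so improvement alone would not establish synergy.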